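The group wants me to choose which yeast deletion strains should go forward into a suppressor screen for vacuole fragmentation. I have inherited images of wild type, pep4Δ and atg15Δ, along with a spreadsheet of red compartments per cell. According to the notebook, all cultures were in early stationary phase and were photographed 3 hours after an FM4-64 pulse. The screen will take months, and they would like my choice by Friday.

I should establish the chase for each mutant before choosing any strain. Three hours is reasonable for early stationary wild type, which delivers dye far more slowly than log-phase cells, where 30 minutes serves. Both mutants lag further behind, so the spreadsheet may be counting dye in transit. We could spend months screening for suppressors of slow labelling.

First I will look through the existing images for plasma membrane signal and compare red compartments with any transmitted light frames. Then I will restain with 2 µM dye for 5 minutes and chase for 3, 4 and 5 hours at 30 °C, all in each culture's cell-free spent medium. Wild type gets the same series, with pulses staggered to end at one culture age. I will recount at each strain's shortest chase that gives trustworthy rims.

Longer chases have not been shown to solve this. Where labelling stays partial, I will report that fraction and count vacuoles by transmitted light. A strain enters the screen only if its fragmentation survives these checks.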